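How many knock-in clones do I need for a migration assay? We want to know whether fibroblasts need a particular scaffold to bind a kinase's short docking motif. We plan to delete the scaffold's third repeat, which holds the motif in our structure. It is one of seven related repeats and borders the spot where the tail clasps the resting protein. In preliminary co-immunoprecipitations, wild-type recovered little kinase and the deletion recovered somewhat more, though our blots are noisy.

Settle the allele before counting clones, because this one may increase the interaction you mean to remove. Deleting a repeat beside the clasp could uncover other repeats that bind the motif. Their contribution can exceed that of the lost site, especially if wild-type is mostly shut. Normal migration would then not show that binding is dispensable, and altered migration could reflect excess binding or an activated scaffold.

Edit the kinase instead. Replace its motif's most buried hydrophobic residues with alanine, which should prevent docking at any repeat without altering the scaffold.

Before making lines, test normal and mutant kinase against both scaffolds in at least three pulldowns. Normalise to captured scaffold and include tag alone. Proceed if the mutant kinase is expressed normally and its recovery falls to background with both.

Your noisy blots cannot establish the mechanism. Binding to other isolated repeats would support extra sites, and an independent activating mutation, with and without the deletion, would test opening. Then plan your clone numbers around the validated motif allele.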